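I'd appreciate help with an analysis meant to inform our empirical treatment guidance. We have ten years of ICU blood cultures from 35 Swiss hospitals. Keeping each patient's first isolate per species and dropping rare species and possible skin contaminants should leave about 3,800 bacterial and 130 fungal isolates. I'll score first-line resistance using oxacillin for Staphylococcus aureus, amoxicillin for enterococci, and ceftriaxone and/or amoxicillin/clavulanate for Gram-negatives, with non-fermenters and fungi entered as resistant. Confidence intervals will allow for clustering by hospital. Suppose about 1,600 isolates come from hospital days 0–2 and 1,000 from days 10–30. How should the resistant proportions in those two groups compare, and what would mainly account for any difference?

Let's write the resistant proportion as a sum: each organism's share of isolates multiplied by its chance of being scored resistant. Either term can change with time in hospital.

On days 0–2, we expect mostly community organisms, such as Escherichia coli, Staphylococcus aureus and streptococci. In Switzerland, MRSA is uncommon and most E. coli remain susceptible to ceftriaxone. By days 10–30, antibiotics, devices and surgery have favoured Enterococcus faecium, Enterobacter, Serratia, Pseudomonas and Candida. We score the last two as resistant by definition, E. faecium usually resists amoxicillin, and the AmpC producers resist amoxicillin/clavulanate. Our total therefore rises even if no species becomes more resistant.

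Could keeping only first isolates hide the rise? We do lose resistance that emerges during treatment, but repeat bacteraemia with the same species is a small minority of episodes, and newly acquired species still count. That should only trim the difference. Could the automatic scoring of fungi create it? Even if all 130 fell in the late group, they would make up only 13% of it, and their real contribution will be smaller. They also represent real failures of first-line cover, so they belong in the count.

We should expect clearly more resistance in the late group, roughly a half against a quarter early, a gap that should comfortably survive allowance for clustering. The main cause will be the shift towards intrinsically or typically resistant species, with a smaller contribution from resistance within species. We can show this by standardising the late group to the early species mix, which should remove most of the gap.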